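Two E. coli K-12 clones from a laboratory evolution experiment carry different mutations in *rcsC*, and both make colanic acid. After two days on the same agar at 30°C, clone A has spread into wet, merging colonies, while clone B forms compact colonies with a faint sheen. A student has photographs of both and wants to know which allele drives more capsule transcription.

Rank the clones by *wza* RT-qPCR, normalized to 16S rRNA and then the ancestor. To see why, call total polymer P and the shed fraction f. Visible slime can mainly follow f × P, while (1 − f) × P stays on the cells. With f unknown, photographs cannot determine P, let alone transcription, which need not be proportional to P. Clone B could therefore express much more, or less. The anchored share can also keep cells from pelleting, so check for cloudy supernatant at harvest and include those cells in the extraction.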